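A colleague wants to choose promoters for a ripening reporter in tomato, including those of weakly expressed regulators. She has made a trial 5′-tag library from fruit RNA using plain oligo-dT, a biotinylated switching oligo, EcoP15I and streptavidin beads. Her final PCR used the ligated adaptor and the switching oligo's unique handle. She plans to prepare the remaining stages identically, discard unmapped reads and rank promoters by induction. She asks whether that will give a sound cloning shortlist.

Only one of her two starting oligos is modified at its 5′ end. The plain oligo-dT can produce byproducts containing its own sequence, and discarding unmapped reads would hide that loss. Fewer usable tags make ratios noisier, especially for the weak promoters she cares about.

She should prepare every stage, including a repeat of the trial sample, with 5′ biotin-TEG on both the oligo-dT and the switching oligo. Both primers for double-stranded cDNA synthesis should carry it too. This suppresses the byproducts. It also brings poly(A)-end pieces onto the beads, which is acceptable because they lack the handle needed for exponential growth in her final PCR.

How much she will gain is uncertain, since the supporting evidence is scant. She can find out by sequencing the original and remade libraries and comparing the percentage of raw reads with primer sequence in either orientation.

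She should then scale counts to one million mapped tags, rank adequately covered promoters by fold change, and confirm induction of the corresponding transcripts by qRT-PCR before cloning.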